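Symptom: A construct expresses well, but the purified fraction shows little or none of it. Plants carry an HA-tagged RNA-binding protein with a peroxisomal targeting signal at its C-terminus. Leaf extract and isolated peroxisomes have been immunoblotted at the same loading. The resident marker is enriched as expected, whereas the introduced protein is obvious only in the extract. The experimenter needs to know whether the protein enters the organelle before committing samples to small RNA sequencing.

Recording this as failed import could discard a working line. Band strength depends on survival and retention as well as entry, and an HA fusion may carry RNA in efficiently while remaining barely detectable. An antibody against the protein itself can be just as weak, which argues against simple clipping of the tag. Degradation and export are unproven explanations, and few proteins have been examined, so test each fusion.

Base the decision on cargo. Purify peroxisomes in parallel from matched lines with and without the targeting signal, and assay a small RNA that the protein is known to bind. Require it in both total extracts, with comparable marker recovery from both preparations. If it appears only in the targeted line's peroxisomes across biological replicates, proceed to sequencing.

For the protein, use separate blots for fusion and marker. Increase the peroxisomal load for the fusion through a loading series, and state the difference. If neither cargo nor fusion is detectable, import remains unproven. Check whether the C-terminus could be buried.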